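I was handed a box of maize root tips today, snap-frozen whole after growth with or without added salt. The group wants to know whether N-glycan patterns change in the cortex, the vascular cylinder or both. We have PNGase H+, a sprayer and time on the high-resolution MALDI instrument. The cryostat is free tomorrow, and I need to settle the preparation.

The cryostat would be quickest, but I could end up with empty spectra. Without crosslinking, glycoproteins may rinse away, or drying may leave their glycans out of reach. I will therefore fix the tips and embed them in paraffin, reserving a few for any metabolite work.

I will give them 24 hours in 10% formalin, 30 minutes under cold running water, and an hour each in 70% and 80% ethanol. Next come 95% ethanol, absolute ethanol, xylene and 60°C paraffin, each for 60 minutes and again for 90, before embedding.

My 7 µm sections from both treatments will share an indium tin oxide slide. After an hour at 60°C, they get two three-minute xylene washes, graded ethanol down to water, and 30 minutes of steaming in citraconic buffer near pH 3.

Then they go directly into the desiccator. I must resist my PNGase F habit of exchanging into water, because PNGase H+ has its optimum near pH 2.6.

I will apply 15 passes of enzyme at about 100 U/mL and 25 µL/min, then allow two hours in a humid chamber at 37°C. After spraying 7 mg/mL CHCA in 50% acetonitrile with 0.1% trifluoroacetic acid, I will acquire positive-mode images at 50 µm, or 15 µm if cell types matter.

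The case for fixation comes from scant nodule evidence and is inconsistent across labs, so maize needs its own pilot. I will match sodium adducts within 3 ppm and discard sialylated, off-tissue and hexose-only hits. I want to see xylosylated and core-fucosylated glycans, with cracks staying dark. If almost nothing appears, I will revisit fixation, retrieval and acidity before blaming the roots.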